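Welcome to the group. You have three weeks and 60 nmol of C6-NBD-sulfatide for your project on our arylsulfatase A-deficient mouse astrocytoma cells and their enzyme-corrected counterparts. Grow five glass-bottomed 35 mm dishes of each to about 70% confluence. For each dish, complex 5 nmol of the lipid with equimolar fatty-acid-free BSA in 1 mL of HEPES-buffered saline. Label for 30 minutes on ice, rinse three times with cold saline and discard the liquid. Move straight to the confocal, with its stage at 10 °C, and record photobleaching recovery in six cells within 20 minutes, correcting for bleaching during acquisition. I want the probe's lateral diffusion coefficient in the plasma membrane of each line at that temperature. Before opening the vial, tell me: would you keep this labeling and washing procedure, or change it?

Ten dishes at 5 nmol each will consume 50 of my 60 nmol. That leaves two dishes' worth for three weeks, so one session with poor focus or unsuitable bleach settings could leave me unable to repeat the comparison.

Is the labeling itself sound? Ice and a 10 °C stage should largely suppress endocytosis over 20 minutes. Arylsulfatase A works in lysosomes, so the corrected cells should have little opportunity to convert surface probe. Residual BSA could exchange lipid with the membrane, but assuming each rinse leaves a tenth behind, three reduce it from 5 µM to about 5 nM. Plain saline is right, since a BSA wash would strip the signal I want. Timing also works: assuming a 1 µm bleach radius and a slowish diffusion coefficient of 0.1 µm²/s, half recovery takes two or three seconds, against 200 seconds available per cell.

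So how much of the lipid do the cells actually take? Assuming half a million cells, 2,000 µm² of surface each and 1.5 million lipids per µm², their outer leaflets contain about 2.5 nmol. Even labeling to a generous 4 mol% would use just 0.1 nmol of the 5 supplied. That ignores membrane folds and adsorption to the dish, but those would have to raise consumption 25-fold to account for even half. Most of my stock would probably go down the drain, and most labeled cells would be on plastic where I cannot image them.

I could reuse the solution, although its concentration would become uncertain. Reducing the volume is cleaner. A typical 14 mm glass recess holds about 200 µL and covers roughly a sixth of the dish, so a fifth of the volume preserves both the concentration and approximately the supply per cell. Ten dishes would then cost 10 nmol.

I am confident in the cold labeling and three saline rinses, and fairly confident that the volume can safely shrink. I will label only the glass recess with 200 µL of the same 5 µM complex, keeping the remaining stock for repeats. I will take one dish through photobleaching first to confirm coverage and signal before labeling the rest.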